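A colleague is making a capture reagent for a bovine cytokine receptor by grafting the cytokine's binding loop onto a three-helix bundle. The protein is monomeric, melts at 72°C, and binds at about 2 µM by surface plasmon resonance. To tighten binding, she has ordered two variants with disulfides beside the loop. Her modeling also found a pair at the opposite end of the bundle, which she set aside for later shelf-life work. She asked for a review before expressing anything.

Crosslinking only beside the loop is customary, but it may leave out the best variant. A melting point of 72°C shows that the bundle is folded, although its helices could still be splayed or shifted. Helices are stiff, so tying their far ends can reposition the loop. Such a disulfide can tighten binding more than tenfold and beat those next to the motif.

She should make three kinds of variant: a scaffold-only pair joining the far ends of the two loop-bearing helices, a pair near the graft junctions, and a pair tying the loop to the third helix. Her shelved pair may supply the first. Each needs a Cβ separation of about 3.5–4.5 Å and χ3 near ±90°, and must spare receptor contacts and loop-shaping residues.

After excluding disulfide-linked dimers, she should measure every variant beside the parent and choose by KD and off-rate. The evidence for distant sites is thin and the mechanism is inferred, so only that comparison will show which location wins in her bundle.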